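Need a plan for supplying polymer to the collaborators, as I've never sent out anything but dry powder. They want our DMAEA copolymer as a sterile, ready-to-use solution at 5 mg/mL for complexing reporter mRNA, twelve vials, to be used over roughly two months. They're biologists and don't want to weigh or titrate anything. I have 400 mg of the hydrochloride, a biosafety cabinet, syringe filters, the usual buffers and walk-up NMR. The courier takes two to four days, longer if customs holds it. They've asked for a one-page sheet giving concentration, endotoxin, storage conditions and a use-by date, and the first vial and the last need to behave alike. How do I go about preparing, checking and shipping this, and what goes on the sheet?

I'd send frozen, mildly acidic, single-use vials on dry ice. DMAEA esters hydrolyse in water, losing the charge that binds mRNA, so a refrigerated solution can't be trusted for two months. Acid alone isn't enough, because it slows hydrolysis far less than tenfold per pH unit. Even at pH 5, a few days at room temperature can cost about 5% of the side chains.

1. Dissolve 125 mg to 25 mL in cold, endotoxin-free, nuclease-free water. Adjust to pH 3.5 to 4 with dilute HCl if needed, and avoid PBS.
2. Filter through 0.2 µm PES in the cabinet, discarding the first millilitre. Check the concentration by NMR against an internal standard.
3. Fill about 22 sterile cryovials with 1 mL each and freeze at -80 °C within the hour. Keep ten for testing.
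4. Thaw one and measure hydrolysis by water-suppressed NMR, comparing sharp dimethylaminoethanol peaks with the polymer signals. Check mRNA binding by gel and size by DLS in their buffer, confirming that it neutralises the acid.
5. Test sterility by 14-day broth culture, and endotoxin by LAL with a spiked control. Polycations interfere, so dilute until recovery is 50 to 200%.
6. Retest retained vials at one, two and three months, plus one left four days at room temperature to mimic a failed shipment. Check that one during the first day too, since loss tends to be fastest early and an average would overstate the safe time thawed. Under 5% hydrolysis with unchanged binding is a reasonable limit.
7. Ship on a Monday with a week's dry ice, a logger and customs paperwork, using a courier that re-ices. Include their complexing buffer separately.

The sheet should give the lot, preparation date, measured concentration as hydrochloride, amine molarity, pH, initial hydrolysis, endotoxin in EU/mL, and "sterile filtered, research use only". Add a worked N/P recipe and these instructions: "Store at -80 °C. Thaw on ice, use within two hours, and add buffer only when complexing. Do not refreeze. Contact us if received thawed." Give a provisional three-month use-by date, confirmed by your retests.

If they lack a -80 °C freezer or customs is unpredictable, aseptically freeze-dry the vials and supply sterile water. They only add 1 mL, and the dry salt tolerates delays much better.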